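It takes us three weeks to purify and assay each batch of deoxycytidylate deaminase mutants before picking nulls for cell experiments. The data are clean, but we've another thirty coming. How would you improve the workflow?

I'd screen all thirty in crude lysates and purify only the few you intend to take into cells. Picking nulls needs only a reliable yes or no, which should take about a week once you have the constructs.

Assuming you express in E. coli, grow duplicate 2 to 5 mL cultures in deep-well blocks, with wild type, a known null and empty vector on each. Lyse, spin and check the soluble fractions by gel or blot, so that you don't mistake insoluble protein for a catalytic null.

Follow dCMP deamination as falling absorbance near 290 nm in a UV-transparent plate. Start with your established buffer, about 0.5 mM dCMP, and the usual magnesium and dCTP activator. Dilute wild-type lysate until the rate is linear, then retest apparent nulls with tenfold more. First run a handful of your already characterized mutants, including a partial one, to check that the screen ranks them correctly.

If lysate background is too high, add a parallel affinity step with magnetic beads or spin columns, or read stopped reactions by HPLC. Growth complementation in a suitable yeast strain is only worth developing if hundreds more are coming.

Finally, put three to five soluble, inactive candidates through your existing assay, and make their cell expression constructs while that runs.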